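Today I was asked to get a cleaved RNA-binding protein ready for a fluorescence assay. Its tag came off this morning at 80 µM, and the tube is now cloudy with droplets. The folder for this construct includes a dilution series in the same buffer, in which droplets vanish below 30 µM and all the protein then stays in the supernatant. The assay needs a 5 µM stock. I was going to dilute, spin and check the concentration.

The number that matters is the 30 µM boundary, which is six times my target. Dilution fails for proteins such as yeast Edc3 and Pat1, which condense below 1 µM and also resist salt. For those I would screen arginine within an hour of condensation. This protein redissolves completely at concentrations well above the one I need, so I have no reason to use an additive. I will dilute sixteenfold in the same buffer now, let it clear, spin, and confirm that the supernatant is close to 5 µM.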